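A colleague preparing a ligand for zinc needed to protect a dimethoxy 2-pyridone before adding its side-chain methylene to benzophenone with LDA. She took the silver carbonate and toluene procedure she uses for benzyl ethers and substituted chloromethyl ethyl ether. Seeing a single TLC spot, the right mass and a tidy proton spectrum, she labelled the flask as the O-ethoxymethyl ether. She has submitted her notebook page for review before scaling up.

The label is not yet justified. Benzyl halide precedent may not carry over to chloromethyl ethers, with which silver can deliver purely N-protected pyridone. Such material can colour normally with LDA and still leave the ketone untouched. She should look for the O-ether's acetal carbon near 91 ppm, as the N-isomer's counterpart is expected at 71–78. If it is on nitrogen, she should repeat the protection with DIPEA in DMF, which should favour oxygen severalfold. Merely dropping silver is insufficient, because less polar solvents also favour nitrogen. Support for this is limited, so she should check a small portion first.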